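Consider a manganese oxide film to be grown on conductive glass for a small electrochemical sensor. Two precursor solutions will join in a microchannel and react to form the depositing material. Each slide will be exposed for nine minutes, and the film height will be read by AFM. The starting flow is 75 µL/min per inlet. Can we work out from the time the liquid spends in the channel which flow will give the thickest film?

A film's height reflects how much material attaches and how it packs, and residence time alone fixes neither. For channel volume V and flow Q per inlet, residence time is V/(2Q), while reagent delivered in time t is proportional to Qt. Lowering Q lengthens the first and reduces the second, so height need not move in one direction.

Indeed, nitrobenzenediazonium and iodide on graphite give a monolayer in short runs at both slow and very fast flow, and about double mid-channel between them. Whether slow flow loses radicals to iodine or simply packs the film flatter, slowing down sacrifices height. The gap nearly closes by an hour, so the comparison also depends on t.

For the oxide, which may or may not have such a peak, we must therefore sample both sides of Q at the intended t. Run Q/5, Q and 4Q, meaning 15, 75 and 300 µL/min, twice each for nine minutes. Measure step height and hole coverage at one fixed position. Duplicate spread estimates the noise, so select a flow whose lead exceeds it and try longer runs there for more height. Without such a lead, select on coverage and precursor use.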